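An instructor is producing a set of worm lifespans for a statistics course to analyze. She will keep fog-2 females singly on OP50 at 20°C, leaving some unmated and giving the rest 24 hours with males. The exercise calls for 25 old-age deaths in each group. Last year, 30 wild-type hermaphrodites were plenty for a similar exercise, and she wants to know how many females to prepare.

An old-age lifespan is recorded only when a worm escapes every earlier way of dying or disappearing.

Question 1. What is likely to remove her animals first?

Vulval rupture can claim more than half of the unmated females, whereas hardly any dry out on the wall. Mated females seldom rupture, but even one day's sperm can lead to internal hatching in about half. Last year's hermaphrodites faced little of either risk.

Question 2. How many should she prepare?

She should divide the required deaths by 0.40–0.45, giving 56–63 per group, or about 75 for safety, with extras for unsuccessful matings. Thirty would yield only about a dozen. These rates have not held consistently across laboratories, so she should first follow a small batch for life, defining rupture beforehand and dating each loss.

Question 3. What should her students receive besides the lifespans?

They need every exclusion's day, cause and group, since each group loses a different half. They should describe the lifespans as conditional on escaping rupture and hatching, then reanalyze with both counted as deaths.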